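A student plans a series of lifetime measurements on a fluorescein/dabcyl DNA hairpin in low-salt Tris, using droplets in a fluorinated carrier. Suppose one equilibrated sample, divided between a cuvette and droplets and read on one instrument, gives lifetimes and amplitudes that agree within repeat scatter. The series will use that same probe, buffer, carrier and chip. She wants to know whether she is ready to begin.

Droplets can alter a decay in a buffer that causes no trouble in cuvettes.

1. When does this happen? A fluorescein/dabcyl hairpin shows it at low salt in perfluorodecalin/perfluorooctanol droplets, where 150 mM NaCl removes the distortion.

2. What settles her case? Her comparison includes actual droplets, with exactly the materials she will use, and shows no distortion. A salt series in cuvettes alone could not have told her that.

3. Should she add salt? No, she has nothing to correct. She should keep her low-salt buffer and start the series.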